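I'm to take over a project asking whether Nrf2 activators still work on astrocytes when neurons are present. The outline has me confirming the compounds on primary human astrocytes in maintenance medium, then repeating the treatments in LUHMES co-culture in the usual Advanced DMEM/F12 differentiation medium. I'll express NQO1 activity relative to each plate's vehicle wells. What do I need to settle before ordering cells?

The outline changes two things together, the neurons and the medium. That medium raises Nrf2-dependent NQO1 activity in astrocytes even without neurons, cAMP or GDNF, and Keap1-directed activators do next to nothing to NQO1 in LUHMES co-cultures in it. Dividing by vehicle would erase the baseline shift, and I'd be tempted to blame the neurons without having tested them.

So I need astrocytes alone in maintenance medium, differentiation medium and Neurobasal/B-27 (1× B-27, 20 mM KCl, 2.5 mM L-glutamine, 1:100 penicillin/streptomycin). I'll allow 24 hours to settle, then 30 hours with 10 nM CDDO-Me or 0.1% DMSO. I'll compare both baseline and induced dicoumarol-subtracted activity, loading 1 and 2 µg protein in case readings approach the assay's limit.

If differentiation medium leaves them high and flat, I'll try Neurobasal/B-27 for the co-culture. Removing supplements would be guesswork, as the responsible ingredient is unknown.

Next I'll confirm differentiation and test induction with neurons present. If the response then vanishes in a medium where astrocytes alone respond, I'll investigate the neurons.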